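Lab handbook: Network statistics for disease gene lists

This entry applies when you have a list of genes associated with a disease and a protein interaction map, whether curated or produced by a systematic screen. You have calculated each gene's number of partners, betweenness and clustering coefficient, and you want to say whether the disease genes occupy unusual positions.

1. Count disease genes in several dozen broad Gene Ontology processes. Functions have characteristic topologies, which systematic screening and degree matching leave uncontrolled.
2. Draw equally many annotated non-disease genes as a starting set.
3. Propose random single-gene swaps, keeping those that reduce the summed squared differences in process counts, until that sum plateaus. Multiple annotations per gene defeat process-by-process sampling.
4. Build 1,000 sets independently to obtain a null distribution.
5. Report matched and unmatched comparisons, because a difference that matching removes may reflect function alone.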